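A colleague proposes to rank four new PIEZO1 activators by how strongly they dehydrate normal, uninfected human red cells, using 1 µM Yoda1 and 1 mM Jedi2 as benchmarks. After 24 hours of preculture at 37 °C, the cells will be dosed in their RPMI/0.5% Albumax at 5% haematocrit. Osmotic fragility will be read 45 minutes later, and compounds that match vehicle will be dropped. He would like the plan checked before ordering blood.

This rule would discard both benchmarks. Yoda1 changes calcium and shape within minutes, yet takes approximately 6 hours to dehydrate cells detectably in this medium, and Jedi2 is similarly slow. The new compounds have unknown timing, so an unchanged curve at 45 minutes cannot eliminate them.

The essential revision is to read every compound at 6 and 24 hours against time-matched DMSO, scoring displacement toward lower tonicity. If he adds a functional assay, he should measure hydration at that moment as well.

Each run also needs fresh, washed cells at 2.5% haematocrit, exposed to 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in saline (149 mM NaCl, 4 mM KCl, 2 mM CaCl2, 2 mM HEPES, pH 7.4). Yoda1 dehydrates cells that quickly there, whereas Jedi2's timing in saline is unestablished. This control validates the stock and assay but leaves exposure in medium unmeasured.

Late hits should be confirmed by pellet weights before and after overnight drying at 80 °C, followed by flame spectroscopy. Convincing hits lose water as their curves shift, and shed more potassium than they gain sodium.

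A faster screen would first require a pilot. He should distribute his usual cells at 5% haematocrit across medium, medium adjusted to 2 mM calcium, and saline, then read fragility after 30 minutes with 1 µM Yoda1 or vehicle. A response in unmodified medium supports early sampling. If medium responds only when supplemented, he can add calcium or read late. A response confined to saline or the positive control means reading late, and none anywhere means checking the drug and assay.

What causes the lag? That remains unsettled. RPMI contains only 0.42 mM calcium, which could restrict potassium loss through the Gardos channel. Other candidates are reduced free drug, owing to Albumax or the higher haematocrit, and weaker responses after preculture. Supplementing calcium could therefore leave the lag intact. He should order the blood and drop no compound before its 6- and 24-hour readings.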